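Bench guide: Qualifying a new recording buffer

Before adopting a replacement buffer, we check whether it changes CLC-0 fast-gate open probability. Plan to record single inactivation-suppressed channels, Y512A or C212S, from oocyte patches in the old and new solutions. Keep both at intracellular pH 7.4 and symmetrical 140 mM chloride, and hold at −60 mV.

1. Prefer C212S. Y512A still shuts both pores frequently, and its briefer extra closures escape trimming by eye, which can make the fast gate seem less open. These are probably slow gating, though each pore might also have another closed state.
2. Verify that fast closures average near 10 ms in both buffers, so that a 50 ms limit spares over 99% of them.
3. For either mutant, strike out all zero-current events above that limit. It is a practical choice, and shorter contaminants remain.
4. Compare buffers using half the average number of open pores, counting only retained time so that excluded closures cannot dilute it.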